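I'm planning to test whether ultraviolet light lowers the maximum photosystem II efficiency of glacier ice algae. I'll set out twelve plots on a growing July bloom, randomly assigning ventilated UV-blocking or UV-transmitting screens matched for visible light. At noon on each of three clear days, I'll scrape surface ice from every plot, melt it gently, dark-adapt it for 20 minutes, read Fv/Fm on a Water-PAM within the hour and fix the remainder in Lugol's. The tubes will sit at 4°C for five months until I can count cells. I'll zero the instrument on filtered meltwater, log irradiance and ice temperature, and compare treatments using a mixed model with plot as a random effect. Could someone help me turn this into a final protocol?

Your field comparison is already close to final. Ventilation and matched visible light address the main screen artifacts, the temperature logs will reveal residual warming, and the random effect handles repeated sampling. Meltwater could carry cells between plots, but largely surface-bound algae should not mix enough to erase a response that develops within hours.

Between scraping and reading, some photoinhibition will be repaired. That could shrink the difference, although repair should be slow near freezing and both treatments get the same handling. Your result will therefore describe depression that persists through melting and dark adaptation. Dissolved pigment released during melting is covered by the filtered blank, and cell density largely cancels in a ratio such as Fv/Fm, provided the signal is adequate.

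The less secure stage is storage. Iodine escapes past loose caps, soaks into ordinary plastic and is consumed by organic debris, which scraped ice contains in abundance. Over five months, tubes that began well fixed could fade and allow decay, even at 4°C. Glacier algae have sturdy walls, so I am unsure how many you would lose, but losses could vary with each plot's debris and masquerade as differences in abundance. Your fluorescence readings would be unaffected.

For the final protocol, randomize the twelve screens, log irradiance and ice temperature, and sample at noon on the three clear days. Melt gently, dark-adapt for 20 minutes and read against the filtered blank within the hour, as planned. Fix the remainder in Lugol's in tightly sealed amber glass vials with PTFE-lined caps, and hold them at 4°C. Check a drop from each after the first week and then monthly, restoring any faded sample to a weak tea color and recording the added volume. Then count the cells and fit your mixed model.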